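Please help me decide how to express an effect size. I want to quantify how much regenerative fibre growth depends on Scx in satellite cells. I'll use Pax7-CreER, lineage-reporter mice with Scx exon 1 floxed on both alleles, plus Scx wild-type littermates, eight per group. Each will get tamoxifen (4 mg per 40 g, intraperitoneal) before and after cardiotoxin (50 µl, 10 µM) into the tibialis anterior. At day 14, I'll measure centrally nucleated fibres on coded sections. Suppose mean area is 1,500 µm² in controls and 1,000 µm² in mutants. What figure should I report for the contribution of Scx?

Cross-sectional area records how much fibre has been built by day 14, integrating satellite cell expansion, fusion and subsequent growth. One concern is that some of this area could predate the injury, so that dividing by the control mean would understate the effect on new growth. However, cardiotoxin destroys the affected fibres, and scoring central nuclei largely excludes those it spared. Rebuilding starts from nearly nothing, so no baseline needs subtracting.

The same smaller fibres could arise without any role for Scx if tamoxifen or Pax7-CreER impaired regeneration, particularly with a driver that disrupts one Pax7 allele. Both groups receive tamoxifen, and provided the wild-type littermates carry the same driver, as the design implies, these effects are shared. If Scx were dispensable, both means should then lie near 1,500 µm².

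An effect could also be hidden. Cells that escape deletion can contribute nuclei to regenerating fibres, and a fibre that never forms is never measured. Reporter fluorescence would not settle the first point, because a few recombined nuclei can label a whole fibre and the reporter recombines independently of Scx. Substantial underestimation would require many escapers or extensive failure of fibre formation. Dosing before and after injury limits escape, and a mean of 1,000 µm² indicates considerable regeneration, so neither justifies a numerical correction. Checking deletion in sorted reporter-positive cells and counting fibres on the same sections would show whether either mattered.

The figure to report is a 33% reduction in mean regenerating fibre area at day 14, or 500 µm², with a confidence interval calculated across mice. Suitable wording is: "Deleting Scx in satellite cells reduced regenerating fibre cross-sectional area by 33% at 14 days after injury." This describes the effect of deletion at that time, without implying that the remaining two-thirds is proven to be independent of Scx.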